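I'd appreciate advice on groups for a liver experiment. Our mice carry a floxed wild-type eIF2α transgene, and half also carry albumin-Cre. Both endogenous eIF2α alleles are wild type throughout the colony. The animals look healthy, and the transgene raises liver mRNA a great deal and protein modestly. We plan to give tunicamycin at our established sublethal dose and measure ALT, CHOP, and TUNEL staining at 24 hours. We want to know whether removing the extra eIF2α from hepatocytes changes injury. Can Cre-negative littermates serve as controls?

The standard design compares Cre-positive mice with Cre-negative littermates, and its weakness appears when a transgene is the only source of functional protein in a homozygous mutant. Such controls can look well yet fail under stress, particularly when mutant protein competes with a small supply of normal protein. Your mice have two endogenous wild-type alleles and make no mutant protein, so that concern does not apply. Use the Cre-negative littermates.

Match the groups for age and sex, distribute litters across treatments, and give each genotype either vehicle or tunicamycin. Confirm deletion in liver, and check that eIF2α protein falls toward its usual level. Keep your established dose, welfare monitoring, and 24-hour collection, and score the sections blind. Then test whether the response to tunicamycin differs by genotype.

The modest protein increase means that any effect may be small, so size the groups accordingly. It gives you no reason to suspect deficient controls or to breed heterozygotes. Your comparison measures what the additional hepatocyte eIF2α does, which is the question you asked.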